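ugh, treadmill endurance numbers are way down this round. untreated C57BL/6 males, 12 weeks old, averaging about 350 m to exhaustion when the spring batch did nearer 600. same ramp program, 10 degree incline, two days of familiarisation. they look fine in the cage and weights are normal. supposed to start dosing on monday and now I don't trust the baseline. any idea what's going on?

My best bet is that the mice are stopping early because of how the test was run. A 40% drop in healthy animals is a lot for batch variation alone. In order, I'd check:

- The stimulus and exhaustion call. A dirty or weak shock grid, less prodding or a new operator can all shorten runs. Clean and test the grid, and use one written rule, such as five continuous seconds on it despite encouragement, within your approved protocol.
- The conditions. A warmer room, a different time of day or recent fasting can cut endurance. Match the spring timing, aim for 21 to 22 °C and avoid cage-change days.
- The treadmill. The same program doesn't guarantee the same speed or slope. Time ten laps of a tape mark at low and high speeds, check for slipping, and measure the incline with a phone.
- The mice. Confirm the supplier, substrain (J or N) and diet, and look for fight wounds. New arrivals need one to two weeks to settle.

Do the equipment and records checks today, and plot the individual distances. A few early quitters suggest reluctance, while a shift in everyone suggests the setup or batch.

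Then rerun six mice after at least 48 hours' rest, ideally with the spring operator. If you have a meter, take tail lactate before and immediately after. A mouse that barely rises above resting and trots off exploring has probably quit early. If that's what you see, give everyone two or three more familiarisation sessions of ten minutes at about 10 m/min.

If distances recover, redo the whole baseline with the fix, even if dosing slips a few days. If they repeat near 350 m with properly tired mice and sound equipment, that's this batch's baseline and Monday can go ahead. Balance the groups on distance and compare against concurrent vehicle controls, leaving the spring numbers out of it.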